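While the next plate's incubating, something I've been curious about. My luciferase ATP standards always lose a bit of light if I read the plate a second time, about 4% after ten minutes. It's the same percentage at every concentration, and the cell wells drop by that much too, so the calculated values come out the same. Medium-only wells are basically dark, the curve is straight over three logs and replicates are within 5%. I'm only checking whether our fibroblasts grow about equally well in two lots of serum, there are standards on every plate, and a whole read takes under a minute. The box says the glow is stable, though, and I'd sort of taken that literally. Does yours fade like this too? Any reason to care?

That much fading is normal, and there's no reason to care for your serum comparison. "Stable" on the box means the glow decays over hours, as opposed to seconds in a flash assay. Losing 4% in ten minutes works out to a half-life of roughly three hours, which is ordinary for this kind of reagent. The light slowly drops as the enzyme loses activity and inhibitory products build up.

Your standards and cells fade by the same fraction, so the effect cancels, as your unchanged calculated values show. Across a read lasting under a minute, the drift is at most about 0.4%, well below your replicate scatter. Keep putting standards on each plate and reading at about the same time after adding reagent, and carry on as you are.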